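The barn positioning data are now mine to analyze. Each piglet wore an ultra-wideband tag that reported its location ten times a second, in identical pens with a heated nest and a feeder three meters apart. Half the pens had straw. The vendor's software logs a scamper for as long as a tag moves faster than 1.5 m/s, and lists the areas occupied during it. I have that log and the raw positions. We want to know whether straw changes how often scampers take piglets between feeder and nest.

The log entry ends as soon as speed drops below 1.5 m/s, when a piglet is still moving briskly. It starts late for the same reason. I may have only the middle of each journey, so a feeder-to-nest trip could be listed under one area or none. If straw alters acceleration, it could change those labels without changing any routes.

I will merge fragments of single runs, pull the raw positions from a second before each scamper to a second after it, and relabel that path feeder, nest, both or neither. Counts and speeds will come from the unextended events.

I cannot assume a second suits piglets. I will see where event-aligned speed settles to baseline, film a pen to confirm it, and repeat at half and double the margin. Longer windows reach more areas anyway, so I need equally long scamper-free windows matched for piglet, time of day and starting area. I will flag overlapping events.

Finally, I will fit multinomial models to both labelings, with piglets nested in pens, and report predicted probabilities for each bedding treatment.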